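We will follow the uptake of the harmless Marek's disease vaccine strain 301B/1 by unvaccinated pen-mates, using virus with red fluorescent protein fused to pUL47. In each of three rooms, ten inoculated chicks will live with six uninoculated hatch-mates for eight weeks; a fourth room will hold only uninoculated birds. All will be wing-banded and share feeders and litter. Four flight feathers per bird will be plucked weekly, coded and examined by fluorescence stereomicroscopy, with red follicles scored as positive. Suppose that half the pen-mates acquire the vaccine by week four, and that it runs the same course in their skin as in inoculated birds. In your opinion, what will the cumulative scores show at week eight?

Let's imagine we reach week eight with red follicles in the inoculated birds and none in the fourth room, yet our pen-mate count is wrong. What could those controls miss?

One candidate is timing. Pen-mates are infected later and by inhalation, so their signal might come and go between pluckings, or be missed in four older feathers. But we have assumed the same course in skin, and pUL47 is abundant in feather follicle epithelium, where this virus replicates productively for weeks. Allowing roughly one to three weeks for fluorescence to appear, even a bird infected at week four gets several chances, while its feathers are still growing. Detection would have to fail repeatedly: at an illustrative 60% chance per visit, three independent visits catch about 94%.

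Could shared dander make uninfected birds look positive? The fourth room cannot test that, but loose surface specks should look quite different from fluorescent tissue at a feather base that was buried in skin.

So we should expect the cumulative scores to reveal the spread, with about nine of the eighteen pen-mates positive, and more if transmission continues after week four. They will lag behind the inoculated birds, most of which should score positive early, and the fourth room should stay negative.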